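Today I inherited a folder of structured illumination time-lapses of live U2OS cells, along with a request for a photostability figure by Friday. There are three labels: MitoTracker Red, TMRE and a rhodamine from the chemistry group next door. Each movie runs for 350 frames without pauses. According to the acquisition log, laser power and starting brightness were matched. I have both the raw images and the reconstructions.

What would a bright cell at frame 350 tell me? It could hold well-stained mitochondria, or dye that has drained from damaged ones into the endoplasmic reticulum (ER). Cell outlines would count both, possibly showing an early gain and promoting the leakiest label. I therefore need mitochondrial intensity throughout.

Reconstruction may rescale frames, so I'll measure averaged raw images. In Fiji, I'll smooth a duplicate slightly and run Otsu separately on each frame. I'll cut the curve wherever masks lose dim mitochondria or pick up ER.

I need four means: mitochondria M, cell C, background B, and cytoplasm O beyond a slightly dilated mask. My main panel will show M − B and C − B, each relative to frame one, with frames to 20% loss and final retention. The second will show (O − B)/(M − B), where an increase would justify checking against an ER marker. The third will show when full width at half maximum in the reconstructions reaches 125% of baseline.

My masking isn't an established standard, so I'll nudge the thresholds and see whether the order holds.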